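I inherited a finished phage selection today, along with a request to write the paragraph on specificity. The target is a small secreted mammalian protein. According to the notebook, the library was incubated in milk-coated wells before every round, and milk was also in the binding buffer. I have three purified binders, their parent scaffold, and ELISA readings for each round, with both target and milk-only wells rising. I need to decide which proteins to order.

My instinct is to order albumin and leave it there, since anything that binds milk should have been removed. But nobody measured that removal, and the rising milk-only signal gives me reason to doubt it. If milk contains a relative of my target, a clone could bind that relative just as tightly and still look clean against albumin.

So I will list the proteins in milk and compare them with the target by fold as well as sequence. Modest identity is no reassurance, because lysozyme and α-lactalbumin share a fold at under 40%. Any relative I find goes first on the order, in purified form.

I will titrate each binder against the relative and the target with identical concentrations, orientation and fitting model, then report Kd(relative)/Kd(target). A value around one rules out a claim of discrimination. Albumin at the top concentration will check stickiness, and the parent scaffold will show whether binding was acquired.

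If milk turns out to contain no relative, I will prioritise homologues in the samples these binders are meant for.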